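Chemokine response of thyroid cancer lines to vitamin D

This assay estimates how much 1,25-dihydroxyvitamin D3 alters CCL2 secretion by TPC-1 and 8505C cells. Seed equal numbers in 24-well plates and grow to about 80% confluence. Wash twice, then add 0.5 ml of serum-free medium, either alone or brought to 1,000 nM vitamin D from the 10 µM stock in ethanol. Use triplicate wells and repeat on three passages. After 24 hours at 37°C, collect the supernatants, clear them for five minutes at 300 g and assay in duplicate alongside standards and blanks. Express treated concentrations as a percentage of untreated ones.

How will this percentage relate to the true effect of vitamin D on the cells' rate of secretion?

With equal seeding, volume and collection time, the percentage would ordinarily track the relative secretion rate, so 60% would mean a 40% reduction. That requires both groups to keep similar numbers of healthy cells.

Could the treatment kill them? Vitamin D itself at 1,000 nM would be expected to cause little loss in 24 hours, but its solvent is another matter. Reaching 1,000 nM from a 10 µM stock is a tenfold dilution, so each treated well receives 50 µl of ethanol in 0.5 ml. That is 10% ethanol, roughly 1.7 M, and the controls receive none. A day at that concentration without serum will injure or kill most cells and largely halt CCL2 production.

A vehicle control would reveal the damage, but could not rescue the measurement. Use a 1 mM stock, giving 0.1% ethanol, match this in the controls, and count viable cells at harvest.

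As written, the percentage will be very low whatever vitamin D does, and will mainly measure ethanol toxicity.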